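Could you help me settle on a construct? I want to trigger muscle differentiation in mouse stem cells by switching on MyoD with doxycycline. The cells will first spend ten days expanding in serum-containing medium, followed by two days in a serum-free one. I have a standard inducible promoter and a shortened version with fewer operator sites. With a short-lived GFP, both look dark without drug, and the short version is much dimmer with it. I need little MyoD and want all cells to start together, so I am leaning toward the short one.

Measure each promoter's uninduced output in both of your growth media, using a stable fluorescent protein integrated as a verified single copy at the same locus. Your short-lived GFP disappears too quickly to reveal a trickle of expression, and that trickle could start differentiation early.

Dimness after induction does not answer this question, because shortening a promoter can damage repression too. In yeast grown on raffinose, truncated GALL leaks more than full-length GAL1 despite being about 50-fold weaker when induced, probably because it breaks a pair of sites needed for full repression. Your system works differently, so its ranking must be measured.

At steady state, subtract the fluorescence of reporter-free cells in the matching medium. Divide each corrected uninduced signal by the corrected, fully induced signal of the standard promoter, keeping that denominator for both candidates.

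Then use the short-lived GFP to follow single cells, and take the tightest promoter that is fast, strong and uniform enough. Finally, count prematurely differentiated cells in the real MyoD line without doxycycline.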